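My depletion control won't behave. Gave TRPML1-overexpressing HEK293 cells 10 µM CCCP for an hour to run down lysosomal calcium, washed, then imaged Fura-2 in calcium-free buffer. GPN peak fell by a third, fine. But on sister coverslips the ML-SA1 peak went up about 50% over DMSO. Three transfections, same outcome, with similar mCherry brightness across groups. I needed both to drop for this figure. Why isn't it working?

Your result is probably real, and my best bet is that CCCP has sensitised TRPML1. CCCP generates ROS, which keep the channel more active, and the resulting leak would partly drain the store that GPN roughly reports. The ML-SA1 peak depends on open probability as well as store content, so stronger gating can give a bigger peak from a smaller store, even with overexpression.

Next likeliest is weaker calcium clearance, since depolarised mitochondria buffer poorly and falling ATP slows the pumps. If your buffer lacks EGTA, residual entry through surface TRPML1 could contribute, so add 1 mM just before imaging. A lysosomal pH shift is less likely at this dose, but check with a ratiometric probe, as LysoTracker misses modest changes.

To separate these, run DMSO and CCCP with and without 5 mM N-acetylcysteine (pH adjusted, starting 30 minutes earlier). Losing the enhancement points to ROS. Compare carbachol responses too, where slower decay suggests impaired clearance, and confirm ML-SA1 specificity with ML-SI3, allowing up to 50 µM for oxidant-activated channels. A leftward shift across 1 to 30 µM ML-SA1 would support sensitisation. The leak is only inferred, so lysosomal patching is the direct test, where you'd expect larger basal currents after CCCP.

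For the figure, use a different depletion control. Give 200 µM GPN, let the transient settle, then add ML-SA1 against a time-matched vehicle. Alternatively, try 1 mM LLOMe for 15 to 30 minutes, then test each agonist. Both damage lysosomes, so say so in the legend. Keep and report the CCCP data, because this split between the readouts suggests a tonically active channel.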